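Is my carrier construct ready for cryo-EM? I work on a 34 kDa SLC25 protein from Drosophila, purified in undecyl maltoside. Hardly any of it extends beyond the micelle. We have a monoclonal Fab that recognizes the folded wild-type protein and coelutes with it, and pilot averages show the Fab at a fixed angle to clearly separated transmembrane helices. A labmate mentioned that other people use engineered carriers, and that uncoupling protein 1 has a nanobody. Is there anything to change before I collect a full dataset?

Keep your construct and collect the data.

Engineering matters when a small membrane protein has no binder to align on. People then often fuse in BRIL, but its junctions can flex and wash out the target's detail. In that position, it is worth trying to transplant the loop recognized by the uncoupling protein 1 nanobody, with its supporting residues, and enlarging the nanobody with the universal Fab, NabFab.

You already have a Fab against the native protein, and your averages show it holding a fixed position beside visible helices. That is the rigid marker a graft would be meant to provide. Replacing a loop would only risk altering the carrier or destroying your Fab's epitope.

Mix the carrier with a modest excess of Fab, isolate the complex by size exclusion and freeze the peak fractions. Check the spread of orientations, collect, classify and refine as usual. If the Fab's constant domains wobble, mask them out during local refinement. Assess resolution in the carrier itself, and measure transport with Fab present, since binders can favor one conformation.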